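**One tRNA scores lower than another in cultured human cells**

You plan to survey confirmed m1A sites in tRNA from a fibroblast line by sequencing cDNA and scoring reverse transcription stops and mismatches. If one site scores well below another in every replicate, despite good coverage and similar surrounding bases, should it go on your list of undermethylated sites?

**Interpretation.** The site could be sparsely methylated or poorly detected. Equal methylation gives sharply different signals at two similar-looking sites in yeast 25S rRNA copied with SuperScript III, although how widely this applies to other RNAs and enzymes is not established.

**Response.** Sum the stops and mismatches, then divide by every read reaching the site, stopped reads included. Start from that fraction as a plausible minimum for methylation. Describe the site as giving less signal, and leave it off the list unless an independent, site-specific assay puts it there.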